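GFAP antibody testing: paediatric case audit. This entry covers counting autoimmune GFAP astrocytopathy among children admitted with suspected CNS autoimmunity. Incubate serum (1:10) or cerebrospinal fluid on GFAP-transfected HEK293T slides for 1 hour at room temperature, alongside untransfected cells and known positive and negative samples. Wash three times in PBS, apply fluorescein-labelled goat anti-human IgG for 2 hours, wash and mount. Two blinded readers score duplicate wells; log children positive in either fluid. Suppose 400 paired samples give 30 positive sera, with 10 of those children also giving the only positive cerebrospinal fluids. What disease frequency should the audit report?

The assay detects IgG that binds GFAP expressed inside fixed, permeabilised cells. Untransfected cells, duplicate wells and blinded readers help establish that the binding is real, but they cannot establish why a child has the antibody. GFAP is an intracellular astrocyte protein released when brain tissue is damaged, and serum antibodies can accompany injury, tumours and other inflammatory disorders, as well as occurring in some healthy people. Antibody in cerebrospinal fluid is much more specific for astrocytopathy.

Could accepting serum alone materially inflate the count? It would matter little if nearly all positive children were positive in both fluids. Here, however, 20 of 30 are positive only in serum, tested at a low dilution in a population likely to have other brain disorders. Including them triples the frequency from 2.5% to 7.5%. Serum reactivity in only about 5% of the other 390 children would account for all 20.

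The either-fluid rule should therefore not define a case. Report 10 of 400, or 2.5% (roughly 1.2–4.5% at 95% confidence), as positive in cerebrospinal fluid, and count these as astrocytopathy once records confirm a compatible meningitis, encephalitis or myelitis without a better explanation. List the 20 serum-only children separately as having antibodies of uncertain significance, and review their imaging and MOG, aquaporin-4 and NMDA receptor antibody results. The provisional disease frequency is 2.5% among these tested admissions.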